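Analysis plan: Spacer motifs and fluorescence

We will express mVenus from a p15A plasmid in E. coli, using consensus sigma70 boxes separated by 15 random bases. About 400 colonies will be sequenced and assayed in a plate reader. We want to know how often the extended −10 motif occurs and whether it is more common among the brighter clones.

Consensus promoters with 17 bp spacers yield clones enriched for the extended −10 motif regardless of brightness, a bias that comparing bright and dim clones misses. Our spacers are a suboptimal 15 bp, where that enrichment is absent, although the evidence is limited. Our own overall motif count will show any departure.

We will therefore use the ordinary analysis. We will report the motif's frequency against the chance value of one in sixteen, compare its frequency in bright and dim clones, and read any difference as an association with output.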